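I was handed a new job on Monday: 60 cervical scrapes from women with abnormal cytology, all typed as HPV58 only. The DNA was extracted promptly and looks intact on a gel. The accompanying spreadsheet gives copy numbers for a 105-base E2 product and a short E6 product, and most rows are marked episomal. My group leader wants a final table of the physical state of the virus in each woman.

What do those rows actually establish? They tell me that 105 bases are about as abundant as E6. A circle that opened in E1, L2 or L1 could give the same result, because PCR only notices damage to the stretch it amplifies. For now I will change those entries to "no E2 disruption detected."

A few more short targets would leave most of the genome unwatched. What I really need is continuous coverage from E1 to the end of L1. Intact DNA and a single genotype make that feasible, whereas fixed tissue would not.

First, I will design five HPV58-specific amplicons of 1–2 kb, with hydrolysis probes, across E1, E2, E4/E5, L2 and L1, closing gaps wherever I can. E6/E7 usually survives integration, so it will be my reference. All six products should be similar in length, or shearing could pass for viral disruption.

Next, I will run each in its own wells with its own standard curve. These are long for qPCR, so I must increase extension time and verify efficiency.

Then I will compute R = min(tile copies ÷ E6/E7 copies). A mean will not do: if one tile were 0.6 and four were 1.0, it would be a reassuring 0.92.

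My working calls will be integrated below 0.1, mixed from 0.1 to 0.9, and presumed episomal above 0.9. I don't know our precision yet, so I will repeatedly measure intact controls handled like the scrapes and reduce the upper cutoff if they dip under it.

I also need load, which is twice the E6/E7 count over the count of a single-copy human gene. Negatives above about 40 copies per cell get a flag, since episomes can swamp an integrant.

Finally, I will sequence junctions in a subset and see whether they match the depleted tiles. Ligation-mediated PCR also misses junctions, so a disagreement means fresh DNA, a repeat and another restriction enzyme before I reject a call. My table will note that full-length tandem integrants can escape, deleted episomes can look integrated, and a negative does not exclude precancer.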